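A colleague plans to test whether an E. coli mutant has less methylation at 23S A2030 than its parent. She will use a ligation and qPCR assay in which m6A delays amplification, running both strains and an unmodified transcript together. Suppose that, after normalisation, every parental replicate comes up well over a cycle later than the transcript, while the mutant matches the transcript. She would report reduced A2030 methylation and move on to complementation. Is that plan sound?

Yes. An absent signal misleads when the measurement cannot see the modification even in normal cells. That happens with RNA002 nanopore reads, Guppy and ELIGOS, which in at least one wild-type E. coli strain call m6A2030 but miss m6A1618, the three rRNA m5C sites and m4Cm1402. Labs have had differing results with that approach, so anyone using it should check each site in their own parent at matching depth before interpreting a blank.

Her conclusion involves no sequencing call. The assay is SELECT, which detects A2030 methylation, and the delay in her parent would show it doing so with her own reagents. The mutant's lack of a delay is therefore informative. Read downsampling and searches for spillover in nanopore signals have nothing to add.

She can follow the ordinary procedure:

1. Use 100 ng of total RNA from each parental and mutant replicate, prepared in the same way, and include the unmodified transcript.
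2. Assay A2030 and a nearby unmodified A in every sample. The second position corrects for differences in the amount of template.
3. Subtract the threshold cycle at the nearby A from the threshold cycle at A2030.
4. Subtract the corresponding value for the unmodified transcript. A remaining delay of at least one cycle scores as methylated.

In the outcome she describes, the parent passes comfortably and the mutant does not. The assay's narrow margin at A1618 concerns a site she isn't testing. Its uncertain sensitivity to partial loss would matter if the mutant resembled the parent and she wanted to claim that nothing had changed. Here the difference would be plain, and her word "reduced" makes no claim that every molecule has lost its methyl group.

With that outcome, she should report reduced methylation at A2030, the site RlmJ modifies, and start the complementation as planned.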